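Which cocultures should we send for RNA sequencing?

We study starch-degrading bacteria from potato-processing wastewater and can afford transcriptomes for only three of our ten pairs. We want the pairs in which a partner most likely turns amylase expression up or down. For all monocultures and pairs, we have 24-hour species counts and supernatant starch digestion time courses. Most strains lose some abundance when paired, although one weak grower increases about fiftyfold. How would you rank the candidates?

Most people would multiply each strain's solo activity per cell by its paired count and sequence the pairs that deviate most. That could spend your budget on pairs whose numbers simply changed. Accumulated amylase can saturate with density, so your fiftyfold grower may look strongly repressed, while a shrinking strain still on its plateau looks induced. Build the ranking from measured density curves instead.

First, extract rates from your time courses, since percentages digested are not additive. Check that mixed solo supernatants give the dilution-corrected sum. Enzyme synergy or destruction invalidates what follows.

Then do the essential experiment. Culture every strain separately, strong growers too, at final densities spanning its solo and paired counts, with identical starting starch and a 24-hour harvest. Lift the weak grower with graded additions of partners' spent medium, beginning near 1:40 to 1:10. Remove donor amylase by ultrafiltration (30 kDa for enzymes above 50 kDa) and verify that the filtrate has no activity. If different donors produce different curves, density alone cannot predict that strain's output.

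Fit V(n) = un/(K + n), with n the density, u the plateau and K the half-saturation density. Saturation has been documented in only a limited setting, so compare a proportional fit.

For each pair, sum the curves at the paired counts to get P and at the solo counts to get S. Confirm that S agrees with the two measured solo rates added together. That simple sum remains your benchmark, and it is enough when both strains stay saturated.

With O as the observed rate, tabulate P − S for growth effects and O − P for apparent secretion changes, propagating count and fit errors. They can offset each other, hiding an interesting pair behind an ordinary total.

Sequence the pairs with the largest absolute O − P that clearly exceeds its uncertainty. Recheck any involving the weak grower first, because calibration error can pass for regulation.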